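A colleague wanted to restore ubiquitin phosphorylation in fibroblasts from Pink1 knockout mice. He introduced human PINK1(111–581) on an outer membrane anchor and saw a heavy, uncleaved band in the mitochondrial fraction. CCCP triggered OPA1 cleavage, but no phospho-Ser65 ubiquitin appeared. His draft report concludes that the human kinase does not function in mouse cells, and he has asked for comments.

A phospho-ubiquitin signal normally arises when PINK1 stalls at the TOM import complex of a depolarized mitochondrion and becomes activated. A direct anchor deposits the protein on the surface while apparently bypassing that step. His heavy band and blank phosphorylation blot would therefore be expected in human cells too, despite reports that anchored fusions recruit Parkin. They do not establish a species barrier.

The decisive addition is the same fragment behind the HSP60 presequence. It must retain Ile111 onward, preserving the predicted helix that contacts the C-terminal extension. He should run it beside the anchored fusion, full-length human PINK1 and inactive D384A at controlled expression, with vehicle or 10 µM CCCP for three hours. Mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin should each be normalized to a mitochondrial marker and then to depolarized wild type. If wild type and the HSP60 fusion respond, targeting explains the failure.

Published experience is mixed, and the anchor effect may not hold in every cell type. He should check it in these fibroblasts across several expression levels.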